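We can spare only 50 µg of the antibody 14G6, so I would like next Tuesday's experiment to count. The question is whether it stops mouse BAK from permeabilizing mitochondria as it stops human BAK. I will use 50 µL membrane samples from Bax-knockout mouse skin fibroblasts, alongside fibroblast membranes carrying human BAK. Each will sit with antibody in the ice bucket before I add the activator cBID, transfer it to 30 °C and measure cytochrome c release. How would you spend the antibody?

Spend it on mouse samples that meet the antibody at 30 °C before they meet cBID. In fibroblast membranes like yours, 14G6 needs that warmth to bind and block mouse BAK efficiently, although it handles human BAK on ice. Your present design would understate its effect on the mouse protein, and the human control would give you no warning.

Set up four groups: mouse on ice, mouse at 30 °C, human on ice and human at 30 °C. Give each group four tubes, for buffer, antibody, cBID, and antibody followed by cBID. Start with the customary ice dose and time of 5 µg per antibody tube for 30 minutes. That uses 40 µg.

Then add cBID and run all the release reactions together. Compare each blocked sample with the cBID-only tube in its own group. Should the warmed buffer tubes leak, make the pre-incubation briefer or cooler.

Expect strong inhibition in the warmed mouse group, though I can't promise zero release. Base your answer on that group, and record its temperature.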